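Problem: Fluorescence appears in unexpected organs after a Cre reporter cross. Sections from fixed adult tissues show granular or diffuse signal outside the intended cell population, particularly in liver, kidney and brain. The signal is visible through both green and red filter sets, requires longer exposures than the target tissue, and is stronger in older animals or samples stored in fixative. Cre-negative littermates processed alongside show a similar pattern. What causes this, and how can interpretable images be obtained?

This is tissue autofluorescence, since Cre-negative littermates share the signal and it appears in both channels. Granules that increase with age are mainly lipofuscin, while diffuse glow comes from prolonged aldehyde fixation and natural fluorophores in liver and kidney. Residual red blood cells can also contribute.

1. Perfuse with PBS, then fresh 4% paraformaldehyde. Postfix for 4 to 6 hours at 4°C, or overnight at most, then cryoprotect and freeze. Avoid glutaraldehyde and storage in fixative.
2. Quench lipofuscin with TrueBlack or 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes. Test a spare section first, because quenchers can dim the reporter and Sudan Black adds far-red background.
3. For diffuse background, try fresh 0.1% sodium borohydride before immunostaining, recognizing that it may weaken native fluorescence.
4. For weak reporters or overfixed samples, use anti-GFP or anti-RFP with a far-red secondary, where background is usually lower. Spectral unmixing or chromogenic staining are good fallbacks.
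5. Set exposure on the target tissue, use narrow bandpass filters, and image age-matched Cre-negative sections identically.

Capture an unused channel alongside each image, because autofluorescent granules appear in both while true reporter signal stays in its own. Only cell-shaped, reporter-specific signal absent from controls warrants investigation as ectopic recombination.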